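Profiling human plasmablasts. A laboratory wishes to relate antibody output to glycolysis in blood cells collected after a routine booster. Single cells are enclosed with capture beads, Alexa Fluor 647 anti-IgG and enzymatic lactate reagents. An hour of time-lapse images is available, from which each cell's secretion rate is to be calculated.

These signals arise as probe gathers on beads, and reading them assumes the dye survives. With lactate reagents, many mouse B cells destroy its fluorescence. Human cells need testing, which cell-free standards cannot provide. Run live cells with and without the reagents. Because bead ratios can conceal fading, first score whole-droplet percent loss: 100 × (first intensity − lowest later intensity) / first intensity. Above the median plus three standard deviations of occupied, kit-free droplets, record IgG as unmeasurable. Report that fraction. Exclusion biases the remainder, so use kit-free IgG results if fading is common.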